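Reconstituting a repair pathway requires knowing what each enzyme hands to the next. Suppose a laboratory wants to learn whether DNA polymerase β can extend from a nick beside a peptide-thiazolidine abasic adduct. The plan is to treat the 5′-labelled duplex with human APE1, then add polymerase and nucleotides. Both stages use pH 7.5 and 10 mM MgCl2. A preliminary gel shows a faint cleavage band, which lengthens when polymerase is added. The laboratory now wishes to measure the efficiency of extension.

The identity of the nicked DNA must be settled first. At 10 mM magnesium, APE1 scarcely incises this kind of adduct, even at micromolar concentration. The faint band may therefore come from contaminating free abasic sites, in which case the polymerase is working on DNA that has no peptide. Incision should be established separately, with low magnesium as the essential change.

1. Prepare 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2 and, for comparison, 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2. Supplement each with 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Allow for magnesium bound by EDTA from stocks.

2. Immediately before use, combine 60 fmol of labelled strand and 200 fmol of complement per 10 µl at 4°C for ten minutes. Annealing hastens reversion of the adduct.

3. Incubate at 30°C with 0.1 to about 600 nM APE1, withdrawing samples at 0, 5, 10, 20, 30 and 40 minutes. The low-magnesium reaction usually saturates by about 20 nM, so further conversion requires longer incubation.

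4. Resolve adduct, free abasic DNA and product by 20% urea-PAGE. Obtain −k from the slope of ln(adduct fraction remaining) against time, treating distinct phases separately. The half-life, 0.693/k, is typically 15 to 20 minutes in the slower phase.

5. Confirm that the adduct persists without enzyme, and with enzyme when 10 mM EDTA replaces magnesium. Run abasic and lesion-free duplexes alongside.

6. Repeat with a 3′ label. A downstream fragment migrating more slowly than the abasic product shows that the peptide remains attached, and distinguishes incision from exonuclease pausing.

Proceed to the polymerase only when adduct loss exceeds the controls and this fragment appears, raising magnesium after incision. Resistance can be concluded only when both buffers fail despite excess enzyme and prolonged incubation, with the abasic control cleaved. State the buffer in either case. These expectations rest on one short peptide in one sequence, so each new substrate needs its own time course.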